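Why might a genuine signal give a false location? In roots, a fluorescent protein reporting gene activity can escape its intended compartment and spread into surrounding cells. The gene's territory then appears wider than it is.

In PET imaging, radioactive metal leaks from dying labelled cells and is deposited in bone, overstating how many cells went there. Both labels remain detectable after separating from what they represent.

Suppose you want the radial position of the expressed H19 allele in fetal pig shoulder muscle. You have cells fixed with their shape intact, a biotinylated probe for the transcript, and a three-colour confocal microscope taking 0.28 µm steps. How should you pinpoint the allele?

Match the parts before choosing.

| Case | Source | Label | Misleading site |
|---|---|---|---|
| Root | Expressing cell | Protein | Neighbour |
| PET | Injected cell | Metal | Bone |
| Muscle | Allele | RNA | Distant focus |

Using RNA alone could therefore misplace the allele, although the comparison cannot tell you whether inward or outward.

For H19 in this tissue, expect about three quarters of single spots to miss both loci. Movement is probable but unproven. Such spots establish only RNA position, so combine RNA and DNA FISH. Develop the RNA with tyramide, denature, and detect the locus in another colour. If many spots lie beyond about 1 µm, switch to validated nascent IGF2 RNA, which tags the linked paternal region. Provided imprinting is independently established, measure the untagged DNA signal as the presumed maternal, H19-expressing allele.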